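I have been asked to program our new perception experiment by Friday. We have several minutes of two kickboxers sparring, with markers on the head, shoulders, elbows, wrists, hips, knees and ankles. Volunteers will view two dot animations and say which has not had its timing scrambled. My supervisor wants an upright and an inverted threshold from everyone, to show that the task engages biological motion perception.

The upright advantage in these judgments depends on timing within limbs. If I slide whole arms and legs in time, the result probably still looks like a kickboxer, and I should expect similar thresholds either way up. So the essential thing is to put shoulder, elbow and wrist out of step with one another, and likewise hip, knee and ankle.

1. I will drop the head and keep three randomly chosen limbs in every figure, intact or scrambled.
2. I will pick a segment of S = 1.5 seconds for scrambling, independently of the target segment, with spare recording at both ends.
3. Strength will be k = (W − S)/S, where W is the window spanning all shifted segments. I will draw three offsets uniformly between −kS/2 and +kS/2.
4. Each limb gets all three offsets, shuffled afresh among its joints. That disrupts every limb while keeping their mean offsets equal. At time t, each joint appears where it was recorded at t plus its offset.
5. To discourage dot tracking, I will show half the trajectories at once and reassign dots asynchronously after about 120 milliseconds. Inverted trials will have both alternatives flipped.
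6. I will run a staircase on k for each orientation, fit 75 percent correct thresholds, and divide inverted by upright for each volunteer. I expect roughly two.

My control will give each whole limb one of the three offsets, which matches the total perturbation. Its ratio should be near one, and inverted thresholds should be similar across schemes. If they differ, I will look for low-level cues or a matching error. Both schemes get the full duration, since whole-limb judgments need over twice the viewing time.

The evidence is narrow, though it concerns fighting pairs like ours. If we move to lone figures, walking or continuously visible dots, I will pilot both schemes.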